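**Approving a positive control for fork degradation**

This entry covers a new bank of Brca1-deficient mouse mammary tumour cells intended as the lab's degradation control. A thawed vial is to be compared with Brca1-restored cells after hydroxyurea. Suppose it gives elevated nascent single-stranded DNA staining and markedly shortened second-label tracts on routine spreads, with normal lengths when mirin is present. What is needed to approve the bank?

Approve the bank on its routine spreads, using the following checks.

1. Confirm that the shortening comes from directly spread samples. This settles the choice of assay. We add S1 nuclease and mock digests when staining rises but tracts stay long, as happens in hydroxyurea-stalled MRC5SV40 fibroblasts under RAD52 inhibition. This bank shows its loss without digestion, so neither is needed.

2. Check that both lines had identical labelling and stalling times. Unequal pulses would change tract lengths regardless of degradation.

3. Score coded slides, dividing the second-label length by the first for each two-colour fibre. Coding limits selection bias, and the ratio allows for differences in fork speed.

4. Verify that the low ratio and its rescue by mirin hold in independent cultures. A control must behave reproducibly, and the rescue supports MRE11 dependence.

5. File the images and ratios with the passage number, so that later users can recognise drift. Then release the vials as the positive control for conventional fibre assays.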